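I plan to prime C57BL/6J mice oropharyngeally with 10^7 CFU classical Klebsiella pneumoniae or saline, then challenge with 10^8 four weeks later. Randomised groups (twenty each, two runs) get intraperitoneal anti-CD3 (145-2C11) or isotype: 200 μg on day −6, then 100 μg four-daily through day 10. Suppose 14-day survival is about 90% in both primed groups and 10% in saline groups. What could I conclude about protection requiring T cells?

Consider a memory T cell in the primed lung, taking day 0 as the challenge. It has had three weeks to develop, help B cells and settle into tissue before anti-CD3 arrives. Intact 145-2C11 is an agonist, so within hours the cell may be activated and release cytokines while internalising its receptor. Over the following days, many circulating T cells die or become unresponsive, but tissue-resident memory and γδ cells can survive such treatment.

At challenge, the surviving cell may carry little surface CD3, or have it masked by antibody, and so appear absent on CD3 staining. Repeat dosing probably keeps antigen recognition impaired. However, IL-1β and IL-23 released during infection can still trigger IL-17 from these cells without receptor engagement, recruiting neutrophils within hours. A modest surviving population could therefore preserve protection, and this is a realistic possibility after airway priming.

Could the initial cytokine burst itself protect? It should largely have subsided after six days, and 10% survival in treated saline controls argues against an important general effect.

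The result would show that protection withstands this anti-CD3 regimen, but would not establish that T cells are unnecessary. It also leaves their role during priming untested, since any T-dependent antibody response is already established. Residual lung cells should be counted at challenge using intravascular labelling and CD3-independent markers, such as CD90, CD4 and CD8, with intracellular CD3 and IL-17 staining. Priming mice lacking both αβ and γδ T cells would test the overall requirement, while a requirement at challenge needs verified removal of the lung populations.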